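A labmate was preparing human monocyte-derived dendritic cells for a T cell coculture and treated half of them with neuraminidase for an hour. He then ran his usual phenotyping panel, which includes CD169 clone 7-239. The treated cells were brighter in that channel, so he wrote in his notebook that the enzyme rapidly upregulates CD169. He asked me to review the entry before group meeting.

Brighter staining does not establish upregulation. A cell's own sialic acids can hide CD169 even from a nanomolar antibody such as 7-239, so removing them can raise staining without adding receptor. He should stain both halves, in separate tubes, with clone 7D2, which also blocks ligand binding but is far less sensitive to masking. If 7D2 barely moves while 7-239 rises, the entry should say that CD169 became more accessible. If both rise substantially, he should check abundance by surface biotinylation and immunoblotting. These clones still need validating on primary cells.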